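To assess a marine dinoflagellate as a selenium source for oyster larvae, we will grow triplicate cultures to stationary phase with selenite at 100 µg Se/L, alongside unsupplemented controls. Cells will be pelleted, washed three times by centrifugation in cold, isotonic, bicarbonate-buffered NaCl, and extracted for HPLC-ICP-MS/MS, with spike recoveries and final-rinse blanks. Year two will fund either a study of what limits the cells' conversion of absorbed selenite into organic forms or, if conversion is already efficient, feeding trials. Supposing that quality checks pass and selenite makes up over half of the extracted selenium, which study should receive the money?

At face value, a majority of selenite says that the cells absorb it faster than they convert it, which points to the conversion study. That reading requires the selenite to have been inside the cells, so I want to see whether an efficient converter could give you the same result.

Dissolved carryover is unlikely after three washes and a clean final rinse. Good species-specific spike recoveries would also argue against organic selenium degrading to selenite during extraction. Neither check, however, detects selenite held on a solid that pellets with the cells.

Your cultures could well make such a solid. By stationary phase, photosynthesis can push seawater medium above pH 9, favoring precipitation of calcium carbonate and, at higher pH, magnesium hydroxide. Iron from the medium can also form oxyhydroxides on cell surfaces. Selenite binds strongly to iron oxyhydroxides and can coprecipitate with carbonate. Cold, bicarbonate-buffered saline has neither acid nor chelator, so it should leave much of this material intact. The rinse would look clean, and extraction could then release selenite that never entered a cell. Unsupplemented controls would miss this because they have almost no selenite to trap.

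Algae generally reduce absorbed selenite readily, and at 100 µg/L, a small mineral-bound share of the dose could rival the cellular pool. I therefore think external selenite is at least as plausible as a metabolic bottleneck, though I can't tell which dominates.

I wouldn't award the money on this result. First split a fresh harvest between your usual wash and a brief, isotonic, mineral-dissolving wash such as oxalate with EDTA, confirming that the cells stay intact, and compare selenium species per cell. If selenite falls away and mostly organic selenium remains, fund the feeding trials, which is the way I lean. The conversion study earns the money only if selenite still dominates.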